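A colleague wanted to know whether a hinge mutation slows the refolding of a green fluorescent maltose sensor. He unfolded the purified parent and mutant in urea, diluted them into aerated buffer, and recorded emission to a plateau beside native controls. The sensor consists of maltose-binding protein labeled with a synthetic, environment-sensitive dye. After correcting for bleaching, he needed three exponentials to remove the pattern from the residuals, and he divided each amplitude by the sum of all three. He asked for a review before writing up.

His analysis is appropriate. A slow phase needs separate treatment when a GFP-family preparation contains immature protein that becomes fluorescent after refolding. In that case, agreement with the dithionite reoxidation rate justifies excluding the phase from the folding fractions.

This sensor's green light comes from a finished synthetic dye, so no maturation can contribute. He should keep all three phases, report each signal fraction as Ai/(A1 + A2 + A3), and compare parent and mutant rates using replicate uncertainties. A reoxidation control would add nothing, and he can proceed with the write-up.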